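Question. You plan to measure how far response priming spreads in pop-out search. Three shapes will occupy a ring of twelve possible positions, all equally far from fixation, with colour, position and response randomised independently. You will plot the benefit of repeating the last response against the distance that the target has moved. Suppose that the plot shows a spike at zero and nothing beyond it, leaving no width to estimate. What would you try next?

Model answer. One might blame differences in eccentricity for obscuring the curve, but every position is equally far from fixation. More relevant is that a spatial profile has been drawn at only one time after its inducing event. Whenever an effect persists, its early extent is an uncertain guide to its later extent.

This profile belongs to lag one. Response priming can be restricted to the old position at that lag and still turn up at other positions from two or more trials back. Reporting a width of zero could therefore miss the very spread being sought. The pattern rests on little evidence and its cause is unresolved, so its size must be estimated afresh.

I would return to the complete sequence and code response matches, colour matches and target positions for eight lags before excluding anything. With all lags in one mixed regression, I would test the different-position benefit at lag one, its average over an older window fixed in advance, and their difference.

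Next I would sum the response history, discounting each older trial by a fitted retention factor and weighting it by exp(−d/σ), where d is the distance between targets. This graded model should be compared by AIC with both uniform transfer and same-position priming. I would report σ as a width only if the graded model wins and predicts held-out blocks, and would show its predicted lag profile beside the observed one.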